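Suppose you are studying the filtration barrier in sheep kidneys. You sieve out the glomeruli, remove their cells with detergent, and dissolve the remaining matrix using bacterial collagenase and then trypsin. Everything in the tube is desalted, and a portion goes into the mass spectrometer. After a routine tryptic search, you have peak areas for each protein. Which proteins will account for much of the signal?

Most people would start by crossing off collagen IV, since the search cannot recognize its shredded helix. But its NC1 ends resist collagenase, and you kept them. They probably explain why, in retinal vessels prepared this way, collagen IV still supplies about a sixth of matrix signal. That figure is tentative and may differ in kidney, so measure yours. Add the areas of its chains, divide by total matrix area, and see whether α1 is roughly twice α2. If collagen IV looks minor, check for undissolved material and missing NC1 peptides before believing it.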